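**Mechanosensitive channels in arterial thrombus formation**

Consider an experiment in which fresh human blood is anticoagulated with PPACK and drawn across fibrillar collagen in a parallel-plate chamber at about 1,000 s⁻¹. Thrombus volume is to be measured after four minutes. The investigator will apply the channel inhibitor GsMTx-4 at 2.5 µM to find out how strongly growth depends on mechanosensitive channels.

An inhibitor's effect includes every target it touches. In washed platelets, GsMTx-4 suppresses about 40% of the calcium response through P2X1, an ATP-gated channel, while NF449 blocks that response completely. The same actions are inferred in whole blood, where NF449 reduces thrombus volume by around one third. A vehicle control alone may thus make mechanosensitive channels look too important.

The established design for these conditions uses four portions of each donor's blood: vehicle (V), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both drugs (B). Two reductions follow from the volumes:

Total effect = (V − G)/V

Action beyond P2X1 = (N − B)/N

GsMTx-4 still shrinks thrombi substantially when NF449 is present, which points to a main target other than P2X1. The second reduction is not necessarily the truer mechanosensitive estimate, however. If those channels promote ATP release upstream of P2X1, as yet only a hypothesis, NF449 masks part of their contribution. Do not subtract one reduction from the other to quantify off-target action. Present both, each with its denominator.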